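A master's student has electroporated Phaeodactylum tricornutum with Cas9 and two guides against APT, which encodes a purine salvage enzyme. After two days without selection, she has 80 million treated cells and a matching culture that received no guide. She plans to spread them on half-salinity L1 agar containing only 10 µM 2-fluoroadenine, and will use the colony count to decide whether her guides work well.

**What would a quick reading of that count get wrong?**
It could blame the guides for scarce colonies when the agar is recovering knockouts poorly.

**What should she change?**
She should add 5 µg/ml adenine. Although it injures wild-type cells and knockouts cannot salvage it through APT, considerably more knockouts form colonies. The mechanism is unknown.

**How can she verify this, given the sparse evidence?**
She can plate equal portions on the drug with and without adenine, then compare genotyped knockout yields. Guide-free cells should grow on neither medium.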